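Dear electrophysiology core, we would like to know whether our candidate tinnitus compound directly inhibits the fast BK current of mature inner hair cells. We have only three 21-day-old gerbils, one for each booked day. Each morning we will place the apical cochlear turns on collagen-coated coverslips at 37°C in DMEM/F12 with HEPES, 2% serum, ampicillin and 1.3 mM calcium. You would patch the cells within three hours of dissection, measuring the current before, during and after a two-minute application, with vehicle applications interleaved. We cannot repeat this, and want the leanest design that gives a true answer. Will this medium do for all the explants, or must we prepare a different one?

The comparison is made within each cell, so baseline, compound and washout share the same animal, dissection and time in medium. Their main unintended difference is elapsed recording time. Rundown or drifting series resistance could resemble inhibition, but recovery on washout and the interleaved vehicle applications already test for that, along with any artefact of solution flow.

The remaining concern is something that affects every explant equally, removing the current or changing its drug sensitivity before recording begins. Age is not such a factor, because the fast BK current appears around hearing onset, near day 12 in gerbils, and is well established by day 21. Mature hair cells do deteriorate in prolonged culture, but three hours is an acute holding period, leaving little time for a change of phenotype. Any serious loss of this large, rapidly activating current would also be obvious in the baseline traces.

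Among the ingredients, an antibiotic would matter if it were an aminoglycoside, since those enter hair cells through transduction channels and damage them. Ampicillin is a beta-lactam and does not share that toxicity. Calcium at 1.3 mM matches perilymph, HEPES provides buffering during handling, and collagen merely anchors the tissue. Serum protein could bind the compound and weaken its effect, but it belongs to the holding medium and is washed away by the ordinary recording solution before any application.

Finally, inhibition could be secondary to reduced calcium entry. In mature inner hair cells, however, the fast BK current is largely independent of calcium influx, and that question would be unaffected by the choice of holding medium. Dividing three animals between media would therefore thin the replication without removing an identifiable source of error.

This medium will do for all the explants, and no different one needs preparing. Use it on all three days and record as planned. Confidence is high that it will neither create nor conceal an inhibition of the BK current.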